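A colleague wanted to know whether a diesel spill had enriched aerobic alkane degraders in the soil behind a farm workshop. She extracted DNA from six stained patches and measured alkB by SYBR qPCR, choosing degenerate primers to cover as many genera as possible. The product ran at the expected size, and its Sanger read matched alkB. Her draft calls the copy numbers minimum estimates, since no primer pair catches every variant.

These counts could be too high, so "minimum" should go. Degenerate primers can amplify unrelated soil genes, and SYBR counts those too. Products of similar length share a band, while individually rare sequences vanish beneath a Sanger trace. Both checks can therefore pass even when most distinct sequences are unidentifiable as alkB. She should run unspilled soil from the same farm, deep-sequence products from stained and clean patches, and multiply each count by its fraction of alkB reads. This roughly tests whether the enrichment survives. Meanwhile, she should report apparent, possibly inflated copies.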